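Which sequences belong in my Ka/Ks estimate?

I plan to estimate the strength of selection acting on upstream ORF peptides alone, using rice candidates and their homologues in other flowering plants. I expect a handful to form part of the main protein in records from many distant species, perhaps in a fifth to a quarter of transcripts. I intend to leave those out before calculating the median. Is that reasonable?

Yes. That exclusion causes trouble when the goal is to discover regulators. One true regulatory uORF family in flowering plants is fused to the main ORF in around a quarter of transcript records, so broad fusion need not mean a bad annotation. For discovery, a usable default is to keep conserved candidates with fused / (fused + separate) below 0.3, leaving the status of widely fused or marginal ones open.

You, however, want selection on the uORF peptide alone. If a sequence also encodes part of the main protein in some transcripts, constraint on that protein could contribute to its low Ka/Ks. The ratio cannot tell you which product is responsible, and that holds whether or not the uORF regulates translation. Even a positive reporter assay would not remove the ambiguity.

Describe the omitted sequences as having possible shared constraint, without calling them misannotated. Then go ahead and exclude the widely fused candidates, including those below 0.3, and take the median of the rest.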